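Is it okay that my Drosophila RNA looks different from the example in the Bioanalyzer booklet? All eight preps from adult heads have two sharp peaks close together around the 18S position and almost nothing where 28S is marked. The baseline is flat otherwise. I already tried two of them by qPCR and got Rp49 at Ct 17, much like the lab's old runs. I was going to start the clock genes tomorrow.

Yes, that's what good Drosophila RNA looks like. Fly 28S rRNA is naturally cut into two pieces held together by hydrogen bonds. Heating before loading separates them at this "hidden break", and both run close to 18S. The booklet almost certainly shows mammalian RNA.

Sharp peaks, a flat baseline and your usual Rp49 Ct all point to intact preps. Ignore any low or missing RIN, since the algorithm expects a conventional 28S peak. Real degradation would give broadened peaks and a smear toward smaller sizes.

Go ahead with the clock genes tomorrow. Use equal RNA input, include no-RT controls, and keep all time points for each gene on one plate so that plate differences can't distort the rhythm.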